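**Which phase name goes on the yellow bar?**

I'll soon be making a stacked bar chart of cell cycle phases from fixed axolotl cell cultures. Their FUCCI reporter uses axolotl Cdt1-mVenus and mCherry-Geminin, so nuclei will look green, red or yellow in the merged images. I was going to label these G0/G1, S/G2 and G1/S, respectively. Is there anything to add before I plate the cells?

**Best answer:** Yellow can mean two things. In axolotl cultures, that reporter is double-positive at G1/S and also from G2/M through mitosis.

Not every lab finds this, so check with DAPI. If early mitoses are red and yellow nuclei have near-G1 DNA, your labels work. If early mitoses are yellow, or some yellow nuclei have double the DNA of green ones, try pulsing EdU across G2 plus M before fixing, making sure mitoses pick it up. Then draw two yellow segments, with EdU-positive nuclei as probable G2/M and EdU-negative nuclei as G1/S.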